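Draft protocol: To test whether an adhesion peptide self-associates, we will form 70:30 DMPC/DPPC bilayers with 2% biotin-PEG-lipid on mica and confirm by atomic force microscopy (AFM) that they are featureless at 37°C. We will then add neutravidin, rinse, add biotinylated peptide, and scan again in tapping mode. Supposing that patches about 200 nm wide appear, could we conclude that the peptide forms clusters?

Comments: Two additions separate the control image from the test image, and the first is assumed to leave the platform unchanged. That is least safe when the platform sits near a phase boundary, where a small disturbance can create structure that is then credited to whatever went on last.

This mixture should finish melting near 31°C when bare. At 37°C, neutravidin alone produces domains under 300 nm across. They are probably gel lipid, although how they arise is unknown. Your patches could therefore appear with a peptide that has no tendency to associate. Even fluorescence and complete photobleaching recovery on the neutravidin surface would not rescue the conclusion, since anchors diffuse around domains too small to see.

The baseline has to be the protein-coated bilayer:

1. Scan 3 µm fields at 37°C while bare, after an hour with neutravidin at the intended loading, and again after peptide.
2. Repeat on pure DMPC at 37°C as a fully fluid reference, keeping the support and anchor fraction, and checking by fluorescence that loading is comparable.
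3. Photobleach labelled neutravidin on both before adding peptide. Full recovery with reproducibly slower diffusion in the mixture suggests that obstacles are already present.
4. Warm and recool any patches. Gel should disappear and return.
5. Test self-association on the fully fluid surface, counting only features that appear after the peptide goes on.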